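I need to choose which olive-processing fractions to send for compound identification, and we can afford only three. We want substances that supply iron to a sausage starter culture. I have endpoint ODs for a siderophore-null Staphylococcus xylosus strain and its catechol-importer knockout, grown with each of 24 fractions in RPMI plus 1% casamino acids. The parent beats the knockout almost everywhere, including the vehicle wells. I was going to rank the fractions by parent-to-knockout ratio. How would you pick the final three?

Hold the shipment until you have checked the baseline. The parent wins without any fraction, and casamino acids can themselves contain catechol-like iron carriers. An inert fraction could therefore earn a high ratio, while a useful one adds little to a parent that is already supplied. Subtracting the vehicle reading cannot recover a benefit hidden by growth near its ceiling.

First, find the source of the gap. The carrier's identity and prevalence are unsettled, so test your own stock. Grow washed parent and knockout without fractions, with and without casamino acids, and with and without 20 µM FeCl₃ in each medium. A supplement-dependent lead that disappears with iron implicates a carrier. Confirm it with a complemented knockout. If iron leaves the gap open, investigate another defect.

Second, lower the background. Plain RPMI is the first choice. If it yields too little even with iron, add just enough filter-sterilized purified amino acids for good iron-replete growth, covering auxotrophies, and validate that medium too. If you must keep the hydrolysate, reserve one lot and titrate an iron-withholding agent until the parent stops growing unaided but still responds to a known catechol. Heat-inactivated horse serum at 0.05–0.2%, with 50–200 µM norepinephrine as the rescue control, is a starting point to adjust for your strain and lot.

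Third, verify that both strains grow poorly without ligand, that both grow with excess iron, and that the known catechol rescues the parent alone.

Finally, rerun the fractions on all three strains. Give each fraction its own cell-free blank, since olive extracts are often colored. Calculate each strain's gain as blank-corrected OD with the fraction minus blank-corrected OD with vehicle. Keep fractions whose gain drops in the knockout and recovers on complementation, and send up to three with the largest reproducible parent gains.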